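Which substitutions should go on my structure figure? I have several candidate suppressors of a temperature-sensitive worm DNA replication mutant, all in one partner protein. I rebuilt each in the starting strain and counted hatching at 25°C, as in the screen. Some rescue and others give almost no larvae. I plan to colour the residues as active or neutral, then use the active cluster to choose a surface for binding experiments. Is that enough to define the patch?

Best answer: Check the neutral group first, or you may draw the patch too small. Those substitutions could be real suppressors that needed other variants in their original isolates to get embryos through 25°C.

Find where the starting strain just begins to hatch by working downward in 0.5°C intervals. Recount the rebuilt lines at each interval down to that point, alongside the starting strain and original isolates. Colour any substitution that improves hatching only under milder conditions as a partial suppressor, and include it when choosing your surface.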